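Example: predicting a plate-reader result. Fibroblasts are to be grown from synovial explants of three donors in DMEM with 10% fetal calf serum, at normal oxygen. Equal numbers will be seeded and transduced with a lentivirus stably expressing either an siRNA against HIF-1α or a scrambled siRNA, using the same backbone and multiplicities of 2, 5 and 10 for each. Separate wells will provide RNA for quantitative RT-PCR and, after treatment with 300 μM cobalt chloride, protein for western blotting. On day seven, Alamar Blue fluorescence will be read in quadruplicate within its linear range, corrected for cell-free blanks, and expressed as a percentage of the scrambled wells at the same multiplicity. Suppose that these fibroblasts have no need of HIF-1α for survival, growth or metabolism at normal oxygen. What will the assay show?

I'll start with the cells, because the signal depends on how many remain and how quickly each reduces resazurin. Equal numbers go in, but transduction could kill some or slow their growth, especially at a multiplicity of 10. Could that make HIF-1α look necessary? The scrambled wells receive the same backbone at the same multiplicity, so shared toxicity divides out. Even if both lost a third of their cells, the ratio would remain 100%. A false deficit needs toxicity peculiar to one construct, such as an off-target effect or a substantially mistitrated stock. That is possible, but nothing here points to it, and I would not make it my prediction.

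Next, the surviving cells take up resazurin and reduce it to fluorescent resorufin. HIF-1α can influence the metabolism supplying those electrons, so signal per cell could in principle change without any death. At normal oxygen, however, most HIF-1α is rapidly degraded, and the premise is that metabolism does not need it. Cobalt would stabilise the protein and stress the cells, but it goes only into separate wells and never reaches this measurement.

Finally, resorufin accumulates in the medium. The dye could run out, or the product could be reduced further to a nonfluorescent form, flattening real differences. Reading within the linear range makes that negligible, and the cell-free blanks remove background from the medium and dye.

I therefore expect the HIF-1α siRNA wells to read about 100% of their scrambled controls at multiplicities of 2, 5 and 10 in all three donors, with ordinary scatter and no consistent downward trend. Raw fluorescence may fall somewhat in both arms at the highest dose. Meanwhile, successful knockdown should show as less HIF-1α mRNA and a weaker cobalt-induced band, confirming that the unchanged signal occurs despite silencing.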